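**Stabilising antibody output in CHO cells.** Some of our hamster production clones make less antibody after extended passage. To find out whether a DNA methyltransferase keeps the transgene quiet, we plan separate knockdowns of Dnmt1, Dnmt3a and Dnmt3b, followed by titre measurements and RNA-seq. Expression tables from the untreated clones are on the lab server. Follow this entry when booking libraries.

1. Check untreated expression first, because familiar enzymes can be missing. Human HepG2 cells express NSD1 mRNA at about 1% of TBP or less, despite published phenotypes.
2. Divide each target's value by the protein-coding total and multiply by 1,000,000. Results under roughly 1 suggest near silence.
3. Run RT-qPCR and westerns on your clone beside a positive line, since stocks differ and low RNA cannot exclude protein.
4. Reassign libraries from undetectable targets to expressed ones. Silencing an absent enzyme yields only noise and off-target changes that resemble real hits.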